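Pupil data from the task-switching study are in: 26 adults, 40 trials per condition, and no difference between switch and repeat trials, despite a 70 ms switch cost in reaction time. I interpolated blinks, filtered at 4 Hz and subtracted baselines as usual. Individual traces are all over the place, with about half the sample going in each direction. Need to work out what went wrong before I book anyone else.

My best bet is that trial-to-trial noise or carryover is burying a small effect. The 70 ms cost shows that the manipulation worked, but the pupil difference may be only a few hundredths of a millimetre, and an even split in direction is what noise would give.

I'll first plot the grand average across both conditions, running into the next trial. It should show dilation peaking roughly 1 to 1.5 seconds after the stimulus. Then I'll check these in order:

1. The trials may be too close together. A sloping baseline, or larger baselines after switches, would mean I'm subtracting the previous response. I can model the overlap by deconvolution, or include baseline and previous trial type in a trial-level mixed model. New sessions would need 3 to 4 seconds after each response.

2. I may be averaging the wrong window. If the overall dilation is clean, I'll plot the difference locked to both cue and response, using a cluster permutation test to avoid picking a window by eye. Errors, post-error trials and the first trial of each block should come out.

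3. Blink edges may have survived, since a 4 Hz filter smooths them into plausible bumps. I'll overlay raw and cleaned traces for the noisiest people, pad gaps by 100 to 150 ms, and drop trials with over 25% missing data or a blink in the baseline.

4. The display may be driving the pupil. Early constriction points to the stimuli, and if the direction of each person's effect follows their cue assignment, that could explain the split. The fix is luminance-matched, central cues.

Correlating odd-trial and even-trial switch effects will show whether there is any sign of stable individual differences.

I'll hold bookings until that's done. If nothing emerges, I'll pilot five people with slower pacing and 80 trials per condition, looking for a clean evoked response and using their trial variability to plan the full sample.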